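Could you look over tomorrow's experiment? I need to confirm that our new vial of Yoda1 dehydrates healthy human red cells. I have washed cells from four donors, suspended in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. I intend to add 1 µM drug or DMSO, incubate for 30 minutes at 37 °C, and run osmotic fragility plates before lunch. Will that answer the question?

Yes, keep your 30-minute endpoint. Longer incubations become necessary when cells are dosed in RPMI/Albumax, where this concentration takes around 6 hours to cause detectable water loss. Yours will be in saline with 2 mM calcium, where half an hour is enough.

Fit each lysis curve, find the tonicity giving half-maximal lysis, and subtract each donor's DMSO value from the treated value. Consistently negative differences show that the vial works. If the curves coincide, check the stock and the assay, since a shift should already be visible.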